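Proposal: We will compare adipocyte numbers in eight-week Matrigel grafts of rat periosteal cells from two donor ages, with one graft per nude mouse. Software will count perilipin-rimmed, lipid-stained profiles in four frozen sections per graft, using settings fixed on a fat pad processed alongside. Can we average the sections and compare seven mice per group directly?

Review: Automated counts of round objects invite mistaken identity, as when stained blobs beside pollen grains are scored as living grains. That error needs a rule loose enough to admit the mimic. In Matrigel grafts, H&E scoring is such a rule, because vacuoles that are probably leftover gel look as empty as fat cells.

Your software, though, requires both perilipin and lipid. Those vacuoles have neither, so they never enter the count, and the objects you score are already identified as adipocytes.

Go ahead as written. Express counts per unit of graft area, average the four sections, and compare the groups using seven values each.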